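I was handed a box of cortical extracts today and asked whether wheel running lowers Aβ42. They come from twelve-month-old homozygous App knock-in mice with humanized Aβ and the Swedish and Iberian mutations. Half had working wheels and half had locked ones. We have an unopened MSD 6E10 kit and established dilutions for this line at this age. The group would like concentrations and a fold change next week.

Do I need to compare detectors first? That would matter if a substitution fell inside an antibody's binding site, as Arctic does for 4G8. I would then doubt the absolute values and test both kits on real extracts, because the map would not tell me which was more sensitive.

These mice carry only Swedish and Iberian, both outside Aβ40 and Aβ42. The peptides are therefore ordinary human ones, matching the calibrators. I will run the 6E10 kit at our usual dilutions, balance the groups across the plate, and report concentrations and fold change.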